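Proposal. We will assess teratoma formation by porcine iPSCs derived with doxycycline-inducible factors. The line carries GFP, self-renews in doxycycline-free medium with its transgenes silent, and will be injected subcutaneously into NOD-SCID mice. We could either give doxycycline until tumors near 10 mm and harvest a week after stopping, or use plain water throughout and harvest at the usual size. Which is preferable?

Review. An inducible system raises the question of whether growth lasts only while the inducer is supplied. Where it does, removing the inducer can cost you the specimen. Grafts from doxycycline-dependent pig lines can halve in width within a week, probably because they still require the factors, which is why they are grown large and collected soon after withdrawal.

That problem requires cells that rely on the transgenes, however, and yours already renew themselves with them off. There is no support to lose. Take the second option: use plain water, harvest at the usual size within humane limits, and confirm all three germ layers in GFP-positive tissue.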